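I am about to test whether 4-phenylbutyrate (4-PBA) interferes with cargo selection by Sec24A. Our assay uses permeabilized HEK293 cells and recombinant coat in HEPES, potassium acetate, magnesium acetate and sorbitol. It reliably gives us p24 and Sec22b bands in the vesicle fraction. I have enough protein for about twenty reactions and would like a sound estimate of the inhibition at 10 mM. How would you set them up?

Cargo capture at the Sec24 B site depends on arginines that bind carboxylates, and acetate binds there as well as export signals and 4-PBA. Your buffer could therefore weaken capture before you add any drug and make the inhibition look too small.

Run the assay in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Give the cells their final wash in this buffer, move your coat stocks into chloride, and pair 10 mM sodium 4-PBA with 10 mM NaCl. Bud for 10 minutes at 37°C.

Spend twelve reactions on triplicates of chloride and acetate at equal ionic strength, each with and without drug. The magnitude of the interference is unknown, and this will measure it. Use the rest for coat-free controls and a Sec24A B-site mutant that defines full blockade, and check integrity with ribophorin I.

Because vesicle yield also falls, divide the p24 treated/control ratio by the mean ratio of several B-site-independent cargoes that change together. Sec22b can be one of them with Sec24A. Report the chloride value.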